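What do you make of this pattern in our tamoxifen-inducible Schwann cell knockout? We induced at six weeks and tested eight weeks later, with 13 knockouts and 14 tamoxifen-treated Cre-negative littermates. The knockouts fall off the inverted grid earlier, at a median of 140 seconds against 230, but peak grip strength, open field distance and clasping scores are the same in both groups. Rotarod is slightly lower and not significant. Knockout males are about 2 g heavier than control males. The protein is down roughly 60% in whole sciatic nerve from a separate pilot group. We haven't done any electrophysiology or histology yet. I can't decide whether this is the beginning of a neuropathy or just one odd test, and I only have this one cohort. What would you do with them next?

This could be early neuropathy, but one positive among five tests is only a lead. Hanging demands sustained effort, so it can decline before peak grip does. I would keep the cohort alive and get nerve conduction next.

First check weight, the main competing explanation. Analyse hang time with sex and weight as covariates, treating capped trials as censored. A deficit in females of similar weight would be encouraging, whereas one confined to heavier males would not. Repeat the test blind, with three trials 15 minutes apart, noting whether mice slip or jump.

Brief clasping tests can miss mild neuropathy, as the legs may take minutes to close. If yours was brief and your approval allows, film one continuous six-minute tail suspension on another day, comparing the angle between the hindlimbs with controls at 1 to 2 and 4 to 5 minutes.

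Within two weeks, record sciatic conduction under isoflurane, keeping the mice at 37°C. Slowing suggests a myelin defect, while low amplitudes with preserved velocity suggest axonal or junctional trouble. Add repetitive stimulation at 3 and 20 Hz, since a decrement above 10% could explain fatigability.

If there is a clear abnormality, take about four per group for histology and follow the rest. Otherwise, test everyone monthly and repeat conduction at 16 and 24 weeks after induction, because adult myelin can take months to deteriorate. At the end, collect nerves for semithin sections, EM and protein, and muscles for junction staining.

The 60% reduction is plausible given the other cells in nerve, but confirm it in these animals. Any follow-up cohort should include tamoxifen-treated Cre-only controls.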